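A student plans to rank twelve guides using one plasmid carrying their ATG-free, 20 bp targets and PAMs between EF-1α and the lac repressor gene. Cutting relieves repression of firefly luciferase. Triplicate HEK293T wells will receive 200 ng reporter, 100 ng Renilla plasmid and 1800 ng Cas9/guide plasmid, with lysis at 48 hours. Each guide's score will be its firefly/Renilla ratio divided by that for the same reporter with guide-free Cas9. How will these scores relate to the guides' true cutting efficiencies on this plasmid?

I picture myself as the reporter plasmid arriving in a nucleus. For the first several hours I make repressor while Cas9 is still being expressed and loaded. Once cut, I stop supplying repressor transcripts, but the existing protein must decay or be diluted, and my uncut neighbours keep making more. Could that hide the cut? It will delay the light and flatten differences among weak guides. Still, 48 hours allows roughly two divisions, and Cas9 plasmid outweighs me ninefold. A faster guide stops repressor production earlier in more copies, so its advantage should survive.

Do I stay cut until lysis? I might be degraded, or rejoined with a small untranslated indel that restores repressor expression. That costs signal, but every guide breaks the same short region, so I expect broadly similar fates, with differences mainly able to swap close competitors.

I also wonder whether my long insert changes repressor expression. Roughly 280 bases of extra leader could do so, which would matter when comparing reporters with different inserts. Here, however, I am the same molecule in every well, including the guide-free control, and my targets add no start codons of their own. Any baseline shift is shared and cannot reorder the guides.

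I therefore expect scores to rise with true cutting efficiency and give a useful ranking, with inactive guides near one. The relationship will be nonlinear, with the weakest and strongest guides tending to bunch together, so twice the score need not mean twice the cutting. The student can proceed as planned.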